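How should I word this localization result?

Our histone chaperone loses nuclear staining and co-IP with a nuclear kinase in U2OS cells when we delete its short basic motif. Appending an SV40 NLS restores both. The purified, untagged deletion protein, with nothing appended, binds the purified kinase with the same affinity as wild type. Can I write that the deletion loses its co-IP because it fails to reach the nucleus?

Yes, that is the reasonable reading. A rescue can mislead when the deletion's binding has been seen only with an added NLS, because the new basic signal might replace the missing motif in the complex. That situation calls for third-position substitutions in the native motif that preserve import.

Your purified deletion, however, binds normally with neither motif present, so its binding cannot be due to a substitute. Present the affinities alongside the rescue, and report that the motif is required for nuclear localization but dispensable for binding this kinase under your conditions.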